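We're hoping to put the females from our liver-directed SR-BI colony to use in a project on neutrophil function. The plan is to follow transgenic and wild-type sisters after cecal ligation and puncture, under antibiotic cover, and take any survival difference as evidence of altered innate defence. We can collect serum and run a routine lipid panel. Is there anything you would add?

I would add steroid-treated and vehicle-treated groups of both genotypes. In males of one such line, the adrenals hold hardly any lipid and corticosterone rises too weakly during early, antibiotic-treated sepsis, despite negligible transgene expression in the gland. This isn't established in females, so regard yours as potentially adrenal-insufficient and check before blaming neutrophils.

Compare serum corticosterone between transgenic and wild-type sisters 24 hours into sepsis, matching the time of day. Clearly lower levels point to a possible adrenal problem. A rise from baseline doesn't clear them, and HDL cholesterol from your panel is no substitute.

The regimen to try is the one that works in males: 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate, under the skin in 20 mL/kg saline with 3% dimethyl sulfoxide. Give it straight after surgery, then at half doses daily for four days. Pilot it on a small scale, watching the wild-type sisters, because steroids can shrink a gap by hurting controls.

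Measure each genotype's benefit against its own vehicle group. If the transgenics show neither low corticosterone nor rescue, proceed to the neutrophils.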